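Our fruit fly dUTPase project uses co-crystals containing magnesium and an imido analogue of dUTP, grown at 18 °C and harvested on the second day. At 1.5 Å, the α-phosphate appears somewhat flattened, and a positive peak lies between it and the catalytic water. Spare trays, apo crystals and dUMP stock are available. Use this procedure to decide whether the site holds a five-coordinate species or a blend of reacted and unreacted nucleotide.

A phosphate produced by in-line attack is inverted, and it can stay that way in the crystal, with its new oxygen on the attack axis, even without ordered magnesium or leaving group. Added dUMP can take a relaxed pose that leaves this position vacant. The source of the product reference can therefore decide your conclusion.

1. Leave co-crystals from the same recipe to react to completion. This is the essential step, because it gives product with the same history as that in your mixed crystal. Never replenish the analogue, as an excess can keep substrate bound.
2. Obtain the first-order rate constant k from drop assays or phosphorus-31 NMR, and allow about 3/k for 95% conversion. Collect several ages, because crystal and solution rates can differ and product may eventually relax or leave.
3. Require omit maps with a well-defined monophosphate and no β- or γ-phosphate. Check phosphorus anomalous differences where measurable. Proving completion separately prevents circular reasoning.
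4. Refine without ligand, then build the phosphate into omit density in several crystals. Imposing published coordinates could hide the pose you need.
5. Soak dUMP into apo crystals and superpose both references on the day-two structure. Look for an oxygen in the peak, opposite the scissile bond. This check matters because the difference has been seen in only one enzyme, and the relaxation was inferred. Matching references are interchangeable.
6. Refine analogue at occupancy q and aged-crystal dUMP at 1 − q, with both phosphates tetrahedral. Estimate q from the leaving group, which belongs to substrate alone if it departs after cleavage.
7. Look for leaving-group density weaker than the α-phosphate, inflated leaving-group B-factors at full occupancy, and diminished density for the attacking water. You need these signs because a pentacovalent model may fit the peak equally well, and overlapping opposite tetrahedra can look flat.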